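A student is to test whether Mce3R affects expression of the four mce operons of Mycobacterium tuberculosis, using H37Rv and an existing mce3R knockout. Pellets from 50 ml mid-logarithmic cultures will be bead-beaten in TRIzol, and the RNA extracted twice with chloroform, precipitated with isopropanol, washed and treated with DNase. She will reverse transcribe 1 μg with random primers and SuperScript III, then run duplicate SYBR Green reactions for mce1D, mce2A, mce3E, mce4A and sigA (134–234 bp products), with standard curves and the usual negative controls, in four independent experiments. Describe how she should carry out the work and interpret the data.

She should carry out the experiment as planned, normalise each mce transcript to sigA, and compare knockout with H37Rv across the four independent experiments. A reproducible increase in the knockout means that Mce3R directly or indirectly represses that operon, and a decrease means that it supports expression. Since Mce3R is the repressor of mce3, mce3E should rise. The other three operons must be judged from her data.

She should grow the strains in parallel, harvest at matched optical density, and get the pellets into TRIzol quickly, because bacterial messages turn over within minutes. Work stays at containment level 3 until validated inactivation is complete. After DNase treatment, she should check RNA integrity and reverse transcribe 1 μg from each sample. Standard curves should cover the sample range with efficiencies of about 90–110%, and melting curves should show single products.

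Genomic DNA would give the same amplicons as cDNA, but it would have to supply an appreciable share of the template to distort the comparison. TRIzol extraction removes most of it, DNase removes most of the remainder, and her usual controls without reverse transcriptase measure what is left for each target. A control appearing five cycles after its sample represents roughly 3% of the signal, and ten cycles about 0.1%. With controls that late, carryover cannot explain a twofold difference, and no extra precaution is needed.

For analysis, she should average the duplicates, read quantities from the standard curves, and divide by sigA, checking that sigA is similar between strains. She should then test the log ratios, paired by experiment, with n equal to four and allowance for testing four genes. Each result should be reported as a fold change with its confidence interval. A narrow interval around one indicates little or no effect on that operon during mid-logarithmic growth.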